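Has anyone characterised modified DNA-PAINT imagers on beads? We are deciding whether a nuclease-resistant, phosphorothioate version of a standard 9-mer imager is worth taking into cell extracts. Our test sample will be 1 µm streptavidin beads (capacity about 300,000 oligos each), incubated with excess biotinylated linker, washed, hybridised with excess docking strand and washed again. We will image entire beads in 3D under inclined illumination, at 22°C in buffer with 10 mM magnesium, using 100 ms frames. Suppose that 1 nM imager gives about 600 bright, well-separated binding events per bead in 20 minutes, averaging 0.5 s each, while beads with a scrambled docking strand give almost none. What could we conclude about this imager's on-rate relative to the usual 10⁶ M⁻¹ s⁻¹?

Start with what the bead would do if its stated capacity were all usable. At 1 nM and the usual on-rate, each docking site receives one imager every 1,000 seconds. With 300,000 sites, that gives about 360,000 events in 20 minutes, with roughly 150 imagers bound at any moment. You would see a continuous glow. Your 600 events are 600 times fewer, which naively implies an on-rate near 1,700 M⁻¹ s⁻¹.

The scrambled control argues well against phosphorothioate stickiness as the source of those events. A mean duration of 0.5 s spans five frames, so missed short events should cause only a modest undercount. Overlap cannot hide much if the spots really are well separated, and diffusion should supply imagers far faster than one every two seconds. The temperature and magnesium are ordinary for DNA-PAINT. Bleaching and optical losses through the bead could remove some events, but are unlikely to explain the whole gap.

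The weak point is the number of sites. Capacity describes how much oligo a bead can hold under favourable conditions, and excess reagent does not guarantee that many usable docking strands. Free biotin in the linker stock can occupy streptavidin, and washes can remove hybridised strands. The bead also crowds DNA onto a charged, possibly porous surface, where many strands may be inaccessible. None of these losses is established here, but none has been measured.

Your event rate gives only the product of the on-rate and the number of accessible, detectable sites. About 500 such sites with a perfectly normal on-rate would give exactly your result, as would 300,000 sites with a very slow imager. Phosphorothioates tend to weaken duplexes, but I would expect that to shorten binding more than to slow association several hundredfold.

I would conclude that the imager binds specifically and that its relative on-rate remains undetermined. Run the unmodified imager, with the same sequence and dye, on the same bead batch under identical conditions, diluting it if spots overlap. The ratio of event rates per unit concentration then cancels the unknown site count. I am very confident that the present numbers alone do not justify rejecting the modified imager.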